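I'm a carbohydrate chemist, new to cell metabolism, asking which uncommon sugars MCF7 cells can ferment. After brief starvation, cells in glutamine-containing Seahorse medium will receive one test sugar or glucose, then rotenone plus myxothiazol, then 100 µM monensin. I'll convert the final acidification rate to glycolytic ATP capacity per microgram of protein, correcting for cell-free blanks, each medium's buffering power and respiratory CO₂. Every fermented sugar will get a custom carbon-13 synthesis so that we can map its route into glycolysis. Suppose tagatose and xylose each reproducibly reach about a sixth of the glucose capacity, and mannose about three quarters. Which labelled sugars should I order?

Mannose is straightforward. It enters on glucose transporters, is phosphorylated by hexokinase and joins glycolysis through phosphomannose isomerase, so three quarters of the glucose capacity is believable. Tagatose and xylose are harder to explain. Tagatose would most plausibly need ketohexokinase, chiefly an enzyme of liver, kidney and gut, while xylose would need a slow detour through xylitol and the pentose phosphate pathway. Two such different routes giving the same rate makes me suspect a shared background.

Where else could those protons come from? Your blanks remove instrument drift and medium chemistry, and the buffering correction makes the media comparable. Respiratory CO₂ should be small after rotenone and myxothiazol. None of these corrections, however, removes acid that cells produce without the added sugar. Brief starvation need not exhaust glycogen, and blocking respiration before driving the sodium pump with monensin strongly favours mobilising what remains. Monensin itself exchanges sodium for protons, and net ATP breakdown in energy-starved cells also releases acid. Your conversion would credit all of this to the test sugar, and would do so reproducibly.

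Trace glucose in the stocks could contribute too, although it would take similar contamination in both to explain the match. A cellular baseline is the simpler reading, and you have no wells without sugar to measure it. It could plausibly reach a sixth of the glucose value, but hardly three quarters. I'm confident about mannose, and think it more likely than not that the other two are not appreciably fermented.

Order labelled mannose only. Before commissioning either of the others, run cells through the same injections with no sugar alongside tagatose and xylose, and assay lactate in those wells. Only a clear excess of lactate over the sugar-free cells would justify reconsidering those syntheses.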